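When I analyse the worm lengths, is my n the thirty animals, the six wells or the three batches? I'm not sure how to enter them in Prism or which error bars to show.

Your n is three, assuming the batches were independent runs, since worms sharing a well or batch are not independent.

1. Average the worms in each well, then average the wells to get one value per condition per batch.
2. Make a Column table in Prism, with one column per condition and one row per batch.
3. If each batch included every condition, use a paired t test for two conditions, or repeated measures ANOVA for more.
4. Plot the three batch means with their mean and SD, ideally over the individual worms in grey. State the numbers of batches, wells and animals in the legend.

Three batches give little power, so report the difference with its 95% confidence interval. If you need more precision, extra batches usually help more than extra worms.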